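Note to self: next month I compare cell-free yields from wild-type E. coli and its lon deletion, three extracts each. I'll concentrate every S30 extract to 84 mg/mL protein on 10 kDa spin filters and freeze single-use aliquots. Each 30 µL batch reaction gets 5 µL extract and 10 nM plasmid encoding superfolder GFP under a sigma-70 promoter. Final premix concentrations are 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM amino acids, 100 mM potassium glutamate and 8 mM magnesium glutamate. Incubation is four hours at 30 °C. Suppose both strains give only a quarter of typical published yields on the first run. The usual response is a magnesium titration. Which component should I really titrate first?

The extract is the first suspect, since 84 mg/mL sounds high, but 5 µL in 30 µL gives 14 mg/mL, an ordinary working level. A 10 kDa filter retains ribosomes, polymerase, factors and essentially all the tRNA. Small molecules pass with the water, so the step does not concentrate salts, and you supply the main substrates afresh. Single-use aliquots avoid repeated thawing, and a shortfall shared by both strains points away from lon.

In the reaction, 10 nM plasmid is a normal dose for a sigma-70 promoter, and a circular template is largely safe from exonucleases. The nucleotides and amino acids are at conventional levels. Potassium glutamate at 100 mM is workable and usually has a broad optimum. Superfolder GFP should fold and mature well within four hours at 30 °C.

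Creatine phosphate deserves a longer look, because it may bring considerable sodium and it releases inorganic phosphate as the regenerated ATP is spent. Still, 80 mM is within the usual range for this energy system, and lowering it also removes fuel. Much of the harm that it or its phosphate could do comes from binding magnesium.

That leaves the question of how much magnesium reaches the ribosomes. The nucleotides total about 3.3 mM and bind it nearly one for one, taking a large share of your 8 mM. Creatine phosphate binds weakly but is abundant, and accumulating phosphate takes more. The extract returns some, by an amount that depends on its buffer. Free magnesium could therefore be low, and the optimum is sharp enough for a few millimolar to cost severalfold in yield.

Titrate magnesium glutamate first, from 4 to 20 mM in 2 mM steps, with an extract from each strain. I am fairly confident that the usual response is the right one here, and an optimum above 8 mM is the likelier result.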